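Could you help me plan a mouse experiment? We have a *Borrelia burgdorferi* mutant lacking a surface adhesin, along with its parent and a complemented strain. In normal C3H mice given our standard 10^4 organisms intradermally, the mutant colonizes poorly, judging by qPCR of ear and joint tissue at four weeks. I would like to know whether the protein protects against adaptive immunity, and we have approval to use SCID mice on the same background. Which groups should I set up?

The usual approach is to give SCID mice the same 10^4 and, if the strains match, credit the gene with immune evasion. But a permissive host can let a poor colonizer catch up at that dose, even when tenfold fewer organisms would expose a gap of tens to hundreds of times. Burdens probably approach a ceiling. That explanation is untested and the evidence for the dose effect is narrow, so check it with your own strains.

1. Pilot the parent and mutant in SCID mice at both 10^4 and 10^3. This step matters most, because it can reverse your conclusion.

2. Pick a dose at which the strains separate and the parent infects reliably, well above your qPCR detection limit. If none separates them, state the range tested.

3. Confirm in fresh mice, about ten per group, including the complemented strain. Report all doses, even those showing no difference.

4. To measure the immune contribution, give normal and SCID mice the same doses. Calculate each gap as mean log10 parent burden minus mean log10 mutant burden, and test the strain-by-host interaction at each dose. An undetectable mutant makes the gap a lower bound. Comparing hosts at different doses can show only that the defect persists.

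5. Sample the inoculation site in normal mice around day three, before adaptive responses develop. Measure antibodies later, since failure to seroconvert suggests that infection never took hold.

If the defect persists in SCID mice, the adhesin does something independent of adaptive immunity, although it might help with evasion too. If the strains match at one dose, say only that you detected no difference there. I would believe in immune dependence if they stayed equivalent near the parent's infectious threshold and the defect in normal mice appeared as adaptive responses developed.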